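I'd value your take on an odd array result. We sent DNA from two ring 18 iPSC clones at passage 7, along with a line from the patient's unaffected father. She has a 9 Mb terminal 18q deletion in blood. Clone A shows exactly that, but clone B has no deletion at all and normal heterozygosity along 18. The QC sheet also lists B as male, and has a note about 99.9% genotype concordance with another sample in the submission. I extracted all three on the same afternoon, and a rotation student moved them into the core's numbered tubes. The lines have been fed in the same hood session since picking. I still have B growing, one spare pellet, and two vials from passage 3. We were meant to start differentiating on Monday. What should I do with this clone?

Hold B back until you've checked its identity. The DNA tested is almost certainly the father's. Ring loss wouldn't make it male, and duplication of the normal 18 would remove heterozygosity. A tube or extraction error is likeliest, but his cells could also have replaced B in culture.

1. Ask the core today which sample B matches, and whether the father's sample looks right. If his is female with the deletion, that points to a swap. If both are male and concordant, his DNA went in twice.
2. Quarantine B, with its own medium, and leave the vials frozen.
3. Extract the live culture and spare pellet separately, and send them for STR profiling alongside patient and father DNA. An amelogenin or SRY PCR gives a provisional answer the same day.
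4. If the culture matches only the patient, keep it and repeat the array, since B is still uncharacterized. Confirm the ring by karyotype.
5. If it is paternal or mixed, discard it, then thaw and test one passage 3 vial. If that also fails, use another clone or rederive.

Start A on Monday, ideally sending a karyotype too, because an array can't show the ring itself. Save a pellet from the cells you plate to confirm their copy number, since rings can rearrange between passages. Add B provisionally only if its identity is confirmed. From now on, handle one line at a time and have tube transfers checked.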